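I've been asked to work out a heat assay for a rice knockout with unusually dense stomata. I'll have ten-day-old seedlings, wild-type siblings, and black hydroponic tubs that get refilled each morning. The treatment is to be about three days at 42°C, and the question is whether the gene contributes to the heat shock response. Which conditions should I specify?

These genotypes may exchange water with the air at different rates. Faster evaporation buys cooling, but over a long exposure it can drain a body faster than any supply line refills it.

Extra stomata could therefore make the knockout dry out first, with its roots still submerged. I would see more deaths and wrongly blame a defective heat shock response.

For young rice under days of this heat, saturated air improves survival, so water loss probably outweighs cooling. I'll specify both 65% and near-saturated humidity, with about 50 seedlings per genotype in each, three independent runs and ten days of recovery. I'll track leaf water content for at least 36 hours, and sample for heat shock protein induction within the first half hour. If the knockout's disadvantage shrinks in humid air, I'll attribute at least part of it to water loss.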